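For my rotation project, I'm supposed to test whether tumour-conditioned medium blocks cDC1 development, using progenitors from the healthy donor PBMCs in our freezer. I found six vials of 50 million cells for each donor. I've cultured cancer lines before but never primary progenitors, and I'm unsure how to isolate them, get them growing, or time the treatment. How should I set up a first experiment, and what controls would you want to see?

First, check that you can grow cDC1s untreated. Thaw two vials from one donor with DNase and isolate CD34+ cells magnetically, expecting roughly 15,000. Non-mobilised progenitors can grow poorly in cytokines alone or on OP9 stroma, so seed 1,000 per round-bottom 96-well directly onto 2,250 human marrow mesenchymal stromal cells (16 Gy) plus 750 OP9-DLL1 (30 Gy), plated a day earlier. Labs' results vary, so pilot OP9-DLL1 alone alongside.

Use IMDM with 10% FBS, 50 µM β-mercaptoethanol and, in ng/mL, FLT3L 100, SCF, TPO and GM-CSF 5 each, IL-7 1 and M-CSF 0.5. Replace half weekly, and count live CD45+ CLEC9A+ CD141+ cells around day 18.

Then add 10% or 25% conditioned medium (a filtered, mycoplasma-free, 48-hour harvest) from day zero and at every feed, using triplicates and three donors. Starting at day seven tests later effects.

Include untreated wells, matched medium incubated without cells, and non-tumour conditioned medium, keeping serum and cytokines equal. Check treated feeders alone too. Fewer cDC1s with preserved total CD45+ counts suggests a developmental block rather than toxicity.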